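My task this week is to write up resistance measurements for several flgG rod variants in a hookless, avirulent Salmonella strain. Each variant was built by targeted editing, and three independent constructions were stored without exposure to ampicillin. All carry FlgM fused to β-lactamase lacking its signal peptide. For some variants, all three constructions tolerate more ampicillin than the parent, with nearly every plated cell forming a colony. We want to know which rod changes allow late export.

Could something other than the edits explain this? Sec bypass through secY and switching through faulty export pores matter when a selection pulls out very rare survivors, especially after the common flhB class has been covered. These strains were made without ampicillin selection. Independent constructions agree and whole populations are resistant, so nothing has enriched such mutants. I can attribute the differences to flgG.

I will tabulate the minimum inhibitory concentration for every construction, checking that medium, inoculum and incubation time match. Then I will divide each variant's median by the parent's median. A single twofold step is within ordinary assay variation, so I will repeat borderline cases from frozen stocks. I will also check that reporter levels are comparable, as I would for any fusion assay.

Variants with a clear, reproducible increase go into the report as permitting late export without a hook. An elongated rod that FliK can measure is a reasonable hypothesis here, and I will propose fliK deletions and electron microscopy of basal bodies to test it.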